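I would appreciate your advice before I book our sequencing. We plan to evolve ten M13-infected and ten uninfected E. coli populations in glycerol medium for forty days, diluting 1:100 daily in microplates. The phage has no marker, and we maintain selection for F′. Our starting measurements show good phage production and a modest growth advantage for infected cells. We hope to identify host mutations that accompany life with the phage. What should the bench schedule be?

Add about 1% uninfected ancestor at every transfer, or you may end up sequencing hosts that have been without phage for weeks. M13 can drop out of most lines under plain dilution, probably through imperfect inheritance. Neither the growth advantage nor F′ selection guarantees its survival.

Prepare a new overnight culture from frozen ancestor in glycerol medium for each day, and dilute it a hundredfold. Mix 2 µl of this with 2 µl of the evolving culture and 196 µl of medium. If the undiluted densities differ, adjust to roughly one ancestral cell per hundred transferred. Treat all twenty populations alike so that immigration does not confound your mutation comparison. This fraction is workable, although it has not been shown to be the best.

On every fifth day through day forty, spot 2 µl of cell-free filtrate from each population, controls included, on a 0.7% agar overlay of susceptible ancestor. Check negative populations by phage PCR. Label your sequencing samples from these results, since rapid growth can persist after the infection ends.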